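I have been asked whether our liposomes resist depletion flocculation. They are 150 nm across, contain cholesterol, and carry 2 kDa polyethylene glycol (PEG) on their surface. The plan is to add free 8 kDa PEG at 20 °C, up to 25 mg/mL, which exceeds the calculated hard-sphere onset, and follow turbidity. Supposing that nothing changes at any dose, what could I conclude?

A negative means something only if the test could have been positive, and my assurance of that comes from a model of different objects. Models lend their own subjects' responsiveness to whatever they are applied to. I think of nursing mice: with their pups present they bury hardly any marbles, so an anxiety test designed around other mice cannot show a drug reducing burying.

Here the borrowed expectation is that a coated vesicle responds like a hard sphere. If short coils penetrate the coat, which is plausible but unproven, my entire series could lie below onset. I might call the liposomes resistant when a higher dose would flocculate them.

I could claim only that no flocculation was detected up to 25 mg/mL. On PEG-grafted polystyrene, the little that is known puts onset for 2–8 kDa PEG near 80–100 mg/mL, 40–50 times that for 100 kDa PEG, with rapid settling beyond it. Liposomes needn't match, so I'll check. Using a 300 mg/mL stock, I'll add 40, 60, 80, 100, 125 and 150 mg/mL, and look for a separated layer at either end of the tube. Then I'll dilute any positives, since depletion flocs should come apart and fused vesicles should not.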